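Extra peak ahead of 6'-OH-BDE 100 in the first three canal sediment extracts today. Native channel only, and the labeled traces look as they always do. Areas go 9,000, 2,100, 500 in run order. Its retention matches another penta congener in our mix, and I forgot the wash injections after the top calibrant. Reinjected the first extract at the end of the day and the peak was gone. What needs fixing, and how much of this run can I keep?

This is carryover from the top calibrant, and you can probably keep nearly the whole run. The roughly fourfold decline per injection, matching retention and clean reinjection all agree. Restore the washes, with two solvent blanks after the top calibrant, or more if the last still shows a peak.

For today's data:

1. Use the reinjection for the first extract, provided the surrounding calibration checks passed, and reinject the second and third. Other native congeners may have carried over too, hidden beneath real sample peaks.
2. Check the fourth and fifth extracts. The trend predicts areas of about 120 and 30, so reinject only if that matters at your reporting limit.
3. Keep the later samples if routine QC passed. The calibration also stands if you ran it from low to high, but check any blank or low QC immediately after it.

Nothing needs re-extracting. If you cannot reinject the second and third extracts, flag that penta congener and any other result low enough for similar carryover to matter, including 6'-OH-BDE 100.

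Save the washes in your sequence template and note the reinjections in the batch record. If carryover persists despite them, lengthen or strengthen the needle wash, then inspect the needle seat and rotor seal.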